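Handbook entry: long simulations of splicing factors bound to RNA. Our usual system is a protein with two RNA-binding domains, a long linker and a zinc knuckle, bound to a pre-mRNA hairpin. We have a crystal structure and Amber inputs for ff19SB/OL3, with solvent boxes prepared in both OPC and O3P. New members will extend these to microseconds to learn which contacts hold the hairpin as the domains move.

1. Use fixed-charge water for production. With ff19SB/OL3, polarizable O3P can disorganize the protein within hundreds of nanoseconds, which is easily mistaken for better sampling.
2. Mark the linker, termini and zinc site, because damage starts in such places. Bond or restrain the zinc, which can escape even in OPC.
3. Build both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. OPC can preserve an interface for 500 ns and disrupt it later. Evidence for this is thin, so your own comparison matters.
4. Use matching ion parameters, 0.15 M salt and at least 10 Å padding. Minimize, then restrain all solute atoms, heavy atoms, the backbone and finally nothing, so strain relaxes gradually.
5. Run about four 500 ns replicas of each before extending. Follow interface and RNA tertiary contacts to the end, since losses can come late.
6. Calculate protein and RNA RMSD separately, because a normal hairpin can hide a failing protein. If the protein distribution is high and broad, view the mobile residues before calling it domain motion.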